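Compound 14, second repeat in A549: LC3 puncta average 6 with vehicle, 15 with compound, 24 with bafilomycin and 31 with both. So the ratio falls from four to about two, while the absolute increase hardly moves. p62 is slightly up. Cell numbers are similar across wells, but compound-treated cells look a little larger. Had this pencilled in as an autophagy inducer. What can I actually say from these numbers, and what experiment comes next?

You can say that compound 14 increases LC3 puncta, but not that it induces autophagy. Bafilomycin adds 18 puncta with vehicle and 16 with compound, suggesting similar flux. The ratio falls mainly because the baseline rises. The higher combined count (31 versus 24) could reflect extra formation, but also larger cells or puncta accumulated beforehand. Slightly raised p62 could mean slower clearance or increased transcription.

Normalise your existing counts to cell area first. Then run a third repeat with an LC3-II and p62 blot, adding 100 nM bafilomycin for the final two hours and including Torin 1 as a positive control. An inducer should widen the bafilomycin-dependent gain. Follow with mCherry-GFP-LC3, where more red-only puncta support induction and predominantly yellow ones suggest impaired clearance, and check p62 mRNA if the protein stays up.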